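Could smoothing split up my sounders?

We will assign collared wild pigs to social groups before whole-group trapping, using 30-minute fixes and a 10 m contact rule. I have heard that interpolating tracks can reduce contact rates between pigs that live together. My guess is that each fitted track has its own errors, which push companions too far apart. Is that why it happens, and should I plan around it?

Yes, plan around it. The effect is real in at least one wild pig population tracked this way, with GPS error around 6–10 m. More pairs show contact after interpolation, yet direct rates go down about as often as up, and some pairs lose every direct contact.

Your explanation is the likely one, but it has not been demonstrated in the field. Unequal scoring could also contribute, for example if raw fixes may be a minute apart while predictions must be simultaneous. Proceed as follows.

1. Calculate and save each pair's raw daily rate.
2. Fit a continuous-time correlated random walk to each pig and predict its position every minute. This can recover meetings between fixes, though it misses some and creates false ones.
3. Give each half-hour a 1 if any predicted minute shows contact, and a 0 otherwise.
4. Compare with the raw rates, counting pairs gained, lost, increased and decreased.
5. If rates fall, choose a few affected high-contact pairs. Rescore them with the same fixes, timestamps, threshold, time tolerance and daily denominator under both methods.
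6. For each of their raw contacts, look for a predicted contact anywhere in its window. If nearly all survive, scoring or aggregation caused the deficit, and you can use the consistently scored interpolated rates. If many vanish and the fitted positions have separated, the fit is removing them.

In that last case you could try forcing the tracks through the fixes, though it is not known to improve the estimates. With GPS error so near 10 m, some raw contacts may be spurious, and forcing would bring those back too. Nobody yet knows which rate is more accurate for cohesive groups.

Wherever losses outlast matched scoring, report both rates, even if forcing closes the gap. Draw up the sounders from each version, and check any pig whose membership changes on bait-site cameras before setting the trap.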